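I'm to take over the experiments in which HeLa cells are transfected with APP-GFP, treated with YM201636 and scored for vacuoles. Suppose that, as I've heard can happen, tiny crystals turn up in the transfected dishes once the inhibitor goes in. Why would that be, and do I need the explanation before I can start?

This inhibitor does precipitate easily with transfection reagents around, going by informal observation. Why is unresolved. Leftover reagent is my best guess, by some unknown mechanism, but the compound could just be poorly soluble at micromolar strength.

I can start regardless, because washing first works in these cells. Vacuoles won't vouch for my dose, given that four hours at only 100 nM has a mild effect. I'll wash at least three times with complete medium, add drug in clean, fresh medium, and check microscopically for crystals before scoring.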